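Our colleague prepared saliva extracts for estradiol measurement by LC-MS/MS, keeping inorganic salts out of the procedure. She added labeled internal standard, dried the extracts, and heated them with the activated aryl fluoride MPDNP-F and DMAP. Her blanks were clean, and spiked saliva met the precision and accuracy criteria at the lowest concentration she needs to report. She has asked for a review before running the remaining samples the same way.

DMAP deserves a second look when it replaces carbonate buffer in the reaction of estradiol with a sulfonyl chloride. There it can lower the product by about a third with dansyl chloride and by more than half with pyridine-3-sulfonyl chloride, while internal standard ratios conceal the loss. Quinuclidine in acetonitrile is the better first choice for those reactions.

Her reagent, however, is MPDNP-F. It labels the phenol by nucleophilic aromatic substitution, and DMAP promotes that reaction. The shortfall in sulfonylation therefore gives no reason to alter her procedure. Quinuclidine also promotes the reaction with MPDNP-F, but switching would mean revalidating a working assay without any established benefit. Her low spikes already show that she has the sensitivity she needs in the actual matrix.

She should run the remaining samples with DMAP as planned. Each batch should carry the usual calibrators, reaction blank and low control, and she should calculate concentrations from the ratio of analyte to internal standard, reporting values down to her validated limit.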